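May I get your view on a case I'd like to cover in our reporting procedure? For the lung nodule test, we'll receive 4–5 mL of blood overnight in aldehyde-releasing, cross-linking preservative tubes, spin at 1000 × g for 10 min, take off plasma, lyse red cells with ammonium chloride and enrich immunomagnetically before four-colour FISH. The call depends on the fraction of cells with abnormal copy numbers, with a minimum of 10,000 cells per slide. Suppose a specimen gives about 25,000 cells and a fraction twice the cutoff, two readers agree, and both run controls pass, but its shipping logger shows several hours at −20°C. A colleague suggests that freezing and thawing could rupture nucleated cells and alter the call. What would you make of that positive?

Let's start with what differs between this specimen and those behind the cutoff. It may have frozen, whereas they presumably did not. The run controls never shared the journey, so they vouch for processing and hybridisation only. We need the specimen itself to tell us about damage.

Could we have lost too many cells? Ice ruptures unprotected cells, but these were in a cross-linking preservative, which should make them more resistant, even if protection is incomplete and red cells haemolyse. FISH also needs intact nuclei rather than living cells. We recovered 25,000, which is two and a half times the minimum, so loss has not left us short.

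Next we ask whether loss really cancels in the fraction. Random loss does, but selective loss does not. To move a truly negative specimen to twice the cutoff, we would have to lose at least half of the normal cells that would otherwise reach the slide while sparing virtually every abnormal one, and considerably more if it began well below the cutoff. Cell types do differ in fragility, so some shift is possible. However, we have no particular reason to expect abnormal cells to be spared so strongly, and preservation and the adequate yield both weigh against it.

Could damage imitate abnormality? Freezing cannot add chromosome copies. It could produce smeared, clumped or weakly hybridising nuclei, but these are visible and normally excluded from scoring. Both readers would share any such artefact, so nuclear appearance is better evidence here than their agreement alone.

We should read this as most likely a valid positive and report it with the temperature excursion noted. In the procedure, we can require documented intact nuclei, discrete signals and adequate yield after an excursion, and request a redraw when those checks fail or the result is near the cutoff. Nothing described here suggests that rupture produced this call.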